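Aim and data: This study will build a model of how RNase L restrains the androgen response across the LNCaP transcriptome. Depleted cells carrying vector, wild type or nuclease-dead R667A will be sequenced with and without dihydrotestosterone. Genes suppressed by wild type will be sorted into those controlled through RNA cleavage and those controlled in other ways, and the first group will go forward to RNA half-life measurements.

Analysis: Each rescue profile arises from everything a substitution does to the protein, which may go beyond stopping catalysis. R667A leaves androgen signaling unsuppressed, whereas the activator-contact mutant Y312A restores suppression despite appearing inactive. Sorting on R667A alone could therefore misassign genes. Because the concern rests on Y312A only, neither mutant will decide an assignment by itself.

We will first add a Y312A arm and compare every construct with vector and wild type. Before sequencing, we will confirm comparable protein levels and measure stimulated RNA cleavage in these LNCaP cultures. Any rescuing mutant with residual activity will be exchanged for another variant.

We will also profile residues 1–335 in knockout cells. This fragment has no nuclease domain and suppresses androgen signaling when overexpressed beside the native enzyme, but its ability to act alone needs confirming.

Genes rescued by both the fragment and a mutant without detectable activity will be classed as cleavage-independent. Mixed patterns will stay unassigned. Genes that no inactive construct rescues will advance to half-life measurements as candidates for cleavage dependence.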